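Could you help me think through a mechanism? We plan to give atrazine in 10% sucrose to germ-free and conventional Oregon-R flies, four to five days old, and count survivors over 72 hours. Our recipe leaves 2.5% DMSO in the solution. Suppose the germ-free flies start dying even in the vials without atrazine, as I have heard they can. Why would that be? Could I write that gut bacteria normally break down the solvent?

No, that would go beyond the evidence. The effect itself is real: on sucrose solution, 2.5% DMSO causes significant mortality in young germ-free Oregon-R adults, while conventional ones tolerate it. How it kills is unresolved. Missing microbes may be responsible, but treating embryos with ethanol and bleach, and rearing them differently, could also produce weaker adults.

Whatever the cause, those deaths would enter every atrazine dose and could pass for microbial detoxification of the herbicide. A control run at the same time would warn you too late to save the experiment.

Rewrite the recipe for 0.25% DMSO in both groups, using 25 µL of a 400× stock per 10 mL of feeding solution. Before dosing, give each group 0%, 0.25% and 2.5% DMSO for 72 hours, with three vials per level. Look for good survival on plain sucrose and matching survival at 0.25%. With that confirmed, run both groups at 0.25%, keep their vehicle and solvent-free controls, and measure atrazine's effect against each group's own vehicle vials.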